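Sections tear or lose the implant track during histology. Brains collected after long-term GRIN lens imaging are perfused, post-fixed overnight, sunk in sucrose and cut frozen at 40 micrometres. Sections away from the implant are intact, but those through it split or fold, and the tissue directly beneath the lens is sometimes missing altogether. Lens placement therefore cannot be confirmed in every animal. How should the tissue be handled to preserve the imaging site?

Most likely, tissue sticks to the lens and tears when you remove it. After perfusion, post-fix the head with the implant in place for 24 to 48 hours in 4% PFA at 4°C, opening the ventral skull for access. Then withdraw the lens straight along its axis before freeing the brain. Tissue on the lens face confirms extraction damage.

If the site looks intact until cutting, the cavity needs support. Sink fully in 30% sucrose, fill the hole with OCT without bubbles, cut at 50 to 60 micrometres, and collect directly onto charged slides.

Should sections still split, embed in gelatin, fix the block and cut at 100 micrometres on a vibratome. Photograph the block face as you go, so you can confirm placement even when a section is lost.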